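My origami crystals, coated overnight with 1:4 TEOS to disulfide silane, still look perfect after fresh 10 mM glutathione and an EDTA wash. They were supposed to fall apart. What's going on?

Check the glutathione's pH first. If it was neutral, my best bet is the TEOS.

1. The glutathione may be acidic. At 10 mM, the free acid brings water to about pH 3 and can overwhelm weak buffer, stalling disulfide exchange. Adjust to pH 7.5 to 8 and treat overnight at 37 °C.
2. Even at 1:4, TEOS may outpace the bulkier disulfide silane and build an uncleavable network. Omit it. For 40 µL of TMAPS-primed crystals (30 nM monomers), shake overnight with about 1.9 µL of undiluted bis(triethoxysilylpropyl) disulfide. Blends may not always fail, so compare yours alongside.
3. The shell may exclude glutathione, which is charged and penetrates water-repellent networks poorly.
4. You may be seeing empty replicas. Residual silica can hold the facets after the disulfides break and the lattice fails. Prod one to see whether it crumbles, and use a thinner coat if so.

To distinguish these, split each batch between neutralised glutathione, 50 mM DTT at pH 8, and buffer alone overnight. Then give each three hours in EDTA, in excess over magnesium, and pipette firmly. Include uncoated crystals, since a brief wash may simply be insufficient.

If glutathione now opens the blend, your treatment was the problem. If it opens only TEOS-free crystals, switch to those, raising dose or time if they collapse unreduced. If only DTT works, suspect poor access or slow reduction. If only the uncoated crystals dissolve, halve the total silane and shorten the coating.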